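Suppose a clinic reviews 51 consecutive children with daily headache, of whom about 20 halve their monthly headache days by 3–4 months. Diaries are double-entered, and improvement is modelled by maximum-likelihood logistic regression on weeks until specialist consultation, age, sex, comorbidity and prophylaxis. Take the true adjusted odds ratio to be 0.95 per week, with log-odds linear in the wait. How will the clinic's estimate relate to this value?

The true coefficient is ln(0.95), or about −0.051 per week. With 20 responders and five predictors, there are about four events per predictor, so the first concern is that maximum likelihood pushes coefficients away from zero in small samples. For six parameters and 51 children, a rough allowance is 10–20% inflation on the log-odds scale. That gives a coefficient of −0.056 to −0.061, or an odds ratio near 0.94. Over a ten-week wait, the odds ratio would be about 0.56 instead of 0.60. This bias mainly stretches an existing effect, and it cannot make the association spurious when the true effect is real. It would have to be several times larger to alter the clinical reading.

A second concern is separation, which could arise if, for example, every child without prophylaxis failed to improve. That would chiefly make the prophylaxis coefficient diverge, while the coefficient for waiting time would often remain estimable. Separation on the wait itself is unlikely with so modest a slope. Firth's penalised regression would handle this and remove most of the small-sample bias.

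Sampling error matters more. The standard error is roughly 1/(s × √(51 × 0.39 × 0.61)), or 0.29/s, where s is the standard deviation of the wait, and somewhat more after adjustment. If s were ten weeks, it would be about 0.035, and most estimates would fall roughly between 0.88 and 1.01. The bias would then be only about a quarter of a standard error. A narrower spread of waits would widen that range.

The clinic's estimate should therefore be centred close to the true value, slightly further from 1, at roughly 0.94 per week. It will probably show correctly that longer waits go with lower odds of improvement, although chance will usually move it more than bias does, and its confidence interval may well include 1.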